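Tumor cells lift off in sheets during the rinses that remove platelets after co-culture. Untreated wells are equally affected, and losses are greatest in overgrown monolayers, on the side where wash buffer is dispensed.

The rinse is most likely peeling off overgrown monolayers, which lift as a sheet once the stream catches an edge. Equal losses in untreated wells argue against a platelet effect.

1. Seed fewer cells, aiming for 70 to 80% confluence on the day of washing. Start with a third to a half fewer than now.
2. Soften the rinse. Tilt the plate, run buffer slowly down the wall from a wide-bore tip, and remove it by hand instead of by vacuum. Do a few wells at a time so they never dry, and try just two rinses.
3. Use warm medium or PBS containing calcium and magnesium, since cold or cation-free buffer weakens attachment.
4. If they still lift, coat with collagen I at about 5 µg/cm² and allow 48 hours for attachment. Coat for every condition, and remember that collagen activates platelets and can affect EMT, so poly-D-lysine may suit you better.

Test two densities with your current and gentler rinses on a spare plate without platelets, photographing the dispensing side before and after.

Some platelets will stay bound however much you wash, so check carryover by CD41 staining instead of rinsing harder. For imaging, you can fix before rinsing. For RNA, rinse once, lyse in the well, and include a platelet-only sample to gauge their contribution.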